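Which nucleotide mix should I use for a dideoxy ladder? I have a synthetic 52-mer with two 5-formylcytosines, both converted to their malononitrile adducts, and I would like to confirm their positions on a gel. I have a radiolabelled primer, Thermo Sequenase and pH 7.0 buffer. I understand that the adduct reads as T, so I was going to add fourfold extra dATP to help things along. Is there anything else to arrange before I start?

Best answer: Turn that ratio around. At pH 7.0 your enzyme can put either A or G opposite the adduct, and it pauses after putting in A. Extra dATP therefore encourages truncated products in every lane, just where you want to read.

The share receiving A is roughly 1.7[dATP]/(1.7[dATP] + [dGTP]). That is about 85% with your mix and 30% with fourfold excess dGTP. The factor comes from the related KlenTaq enzyme, and these percentages estimate insertion, so don't treat them as stall fractions.

1. Give every tube final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. This is the change that matters most.
2. Use 3 pmol primer, 4 pmol template and 2 U enzyme per 10 µL.
3. Make four sequencing tubes containing, respectively, 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP.
4. Make a fifth with 112.5 µM 3,7-dideaza-ddATP, which you may need custom made. The adduct gives some ddGTP termination and could otherwise pass for C. Stay at pH 7.0, where this analogue is protonated and favours the adduct over T. Use less if bands appear at template T positions.
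5. Leave terminator out of a sixth tube, and incubate all six at 60 °C for two hours.
6. Run them side by side. Call an adduct only where the fifth lane has a strong band beyond the background in the sixth.

Some pausing may survive. If it is heavy, lower dATP:dGTP again, scaling each ordinary terminator with its dNTP. Compare stalled with full-length product, and back off if dATP shortage creates new stops. Mass spectrometry of the stalled strand can tell you which base went in.

Support is limited to qualitative reads of short synthetic templates like yours, so trust your control lane. Retest if you change enzyme, pH or length. The mix is unvalidated for genomic DNA or PCR and unsuitable for C-to-T conversion assays, which need A insertion.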